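Can something be faulty and still pass inspection? A mutant DNA repair protein that fails in living cells can work normally when tested with purified partners. Raising the salt a little impairs it while sparing the normal protein, possibly because its fragile contacts hold only in the milder buffer.

Zebrafish larvae on a muscle-wasting steroid can also pass, showing tidy fibres under the microscope. A warm spell that sets them swimming brings out damage, probably by loading muscle that had been idle. In both cases, lenient conditions hide a defect.

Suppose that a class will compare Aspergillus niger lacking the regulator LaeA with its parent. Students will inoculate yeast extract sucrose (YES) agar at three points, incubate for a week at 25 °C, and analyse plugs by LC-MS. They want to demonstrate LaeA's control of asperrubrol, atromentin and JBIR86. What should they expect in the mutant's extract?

Notice that the mutant meets only one, very favourable, environment. A missing function shows only when it limits the outcome, so match the parts:

- The fungus without LaeA corresponds to the faulty protein or weakened muscle.
- Rich YES corresponds to mild buffer or rest.
- Continued production corresponds to normal repair or tidy fibres.
- A leaner agar corresponds to extra salt or swimming.

The match suggests that dependence will be underestimated, but cannot say for which compounds. As it happens, the mutant makes all three on YES, so the class would wrongly call them independent of LaeA. The mechanism is unknown.

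YES gives the most metabolites, but Czapek yeast autolysate (CYA) agar is the better single medium for this comparison, because all three compounds require LaeA there and little coverage is lost. Grow both strains on CYA for seven days at 25 °C in darkness, and extract three plugs per plate. Expect the three peaks in the parent, and their loss in the mutant.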